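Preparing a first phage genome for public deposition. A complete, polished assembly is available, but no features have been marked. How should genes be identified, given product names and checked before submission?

I'd run Pharokka for the first pass, add Phold for structure-based function assignments, and then review every gene by hand. Allow a few days for a typical 50 kb genome.

- Fix the orientation first, so coordinates stay stable. Use PhageTerm if you have suitable reads, and start at the physical end. For a circularly permuted genome, follow a close relative or start just before the small terminase gene.
- Compare PHANOTATE and Prodigal calls using translation table 11. PHANOTATE finds more small genes but also more false ones. Check tRNAs with tRNAscan-SE and ARAGORN.
- Review starts in Artemis or Geneious, weighing ribosome binding sites, coding potential and agreement with relatives. ATG, GTG and TTG are all normal, as are overlaps of 1 or 4 bases. Recheck gaps over about 100 bases and overlaps over about 30.
- Assign products using BLASTP, InterProScan and HHpred. Reasonable starting thresholds are an E-value below 1e-5 or an HHpred probability above 90%, with most of the protein covered. Database names are often copied without evidence, so favor characterized matches and otherwise use "hypothetical protein". It is normal for half or more to stay that way.
- Search confidently named proteins against PDB too, since a strong PHROG match shows family membership even when the family is misnamed. Rename when structure and neighboring genes agree on another function, marking it putative and recording the original label and release. If they conflict, treat the function as uncertain.
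- Check the biology. A tailed phage should have roughly 1.5 genes per kb, including a large terminase, portal, major capsid protein and usually a recognizable endolysin. Question duplicates of normally single roles: with two small terminases, favor the one beside the large subunit and investigate the other. Look for the tail assembly chaperone frameshift in long-tailed phages, and investigate split genes for introns or sequence errors.

For an actinobacteriophage, the SEA-PHAGES guide, Phamerator and Starterator are better aids to curation because they draw on many hand-checked relatives.

Export a five-column feature table, validate it with NCBI's table2asn, and resolve internal stops and product name warnings. Submit to GenBank with the host, isolation source, collection date, location, sequencing method and coverage, and deposit the reads in SRA. Keep an evidence sheet keyed to stable locus tags, which makes curator queries easy to answer.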